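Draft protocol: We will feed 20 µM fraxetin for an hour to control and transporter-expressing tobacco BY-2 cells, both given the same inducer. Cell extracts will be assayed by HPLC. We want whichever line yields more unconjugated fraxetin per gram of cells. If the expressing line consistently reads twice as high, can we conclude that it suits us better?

Comments: An inducer artefact is the obvious concern, but both lines get identical treatment.

The assay sees one form of a convertible compound, which misleads whenever that form stands in for the total. An exporter can raise free fraxetin while draining the larger glycoside pool, so assigning direction requires parent and conjugates in cells and medium. That may be happening here, but the free compound is itself the quantity you want. The higher line would suit you better whichever way its transporter works.

1. Filter, weigh and freeze the cells.
2. Extract them and measure the parent against a fraxetin standard.
3. Choose the higher line, reporting the result as free fraxetin per gram.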